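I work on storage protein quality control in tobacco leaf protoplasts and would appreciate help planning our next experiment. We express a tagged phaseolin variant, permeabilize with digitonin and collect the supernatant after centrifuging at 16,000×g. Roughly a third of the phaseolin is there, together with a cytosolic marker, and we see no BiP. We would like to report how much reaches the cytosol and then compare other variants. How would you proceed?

Start by finding out how much of that third is still wrapped in membrane. Phaseolin normally travels through the Golgi, and small carriers can stay in your supernatant while BiP pellets with the ER. The free protein you extracted is at most a third and could be close to zero.

With digitonin titrated for protoplasts, prepare new extracts and retain the first pellet and a supernatant sample. Centrifuge the remainder at 100,000×g for half an hour at 4°C. Follow a plant carrier protein, such as a p24 family member, which should sediment while your cytosolic marker stays up.

Challenge both supernatants with trypsin, starting from 0.3 mg/ml for an hour at 4°C, with and without Triton X-100. Folded phaseolin resists complete digestion, so if the Triton control fails, use detergent-free anti-tag depletion with an unrelated antibody as control.

Report the high-speed supernatant over the sum of itself and both pellets, scaled to equal protoplast numbers. The evidence comes from qualitative mammalian cell blots, so make these checks for every variant.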